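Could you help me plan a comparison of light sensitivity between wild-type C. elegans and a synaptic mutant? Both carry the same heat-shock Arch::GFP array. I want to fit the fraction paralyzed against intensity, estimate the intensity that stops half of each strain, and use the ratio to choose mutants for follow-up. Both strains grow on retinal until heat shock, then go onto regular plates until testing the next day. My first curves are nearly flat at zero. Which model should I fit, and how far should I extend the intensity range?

Repeat the experiment with retinal present after induction before you fit anything. Free retinal apparently becomes inadequate within about 6 hours of removal, but Arch needs about 12 hours to reach full effect. Your curves probably describe unloaded protein, so neither a wider range nor another model will reveal the strains' sensitivity.

1. Check the diagnosis. Feed fluorescent nonresponders retinal for 3 hours, which is enough to load most existing Arch, and retest. Recovery implicates the cofactor. Brightness alone cannot show loading.
2. Seed fresh plates with bacteria containing 500 µM all-trans-retinal.
3. Heat shock late L4s of both strains at 37°C for 30 minutes. Recover them **on those retinal plates** at 20°C in darkness. This step matters most.
4. Test both strains at the same time after induction, between 12 and 24 hours. Responses largely fade by the third day.
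5. If you need regular plates, transfer at 24 hours and test both strains promptly. Loaded Arch lasts at least another day, but an earlier transfer needs a pilot.
6. Include continuous-retinal and never-retinal groups for each strain. Your old schedule should resemble the latter.
7. Calculate 550 nm intensity as power divided by illuminated area, and run a series from zero to about 16 mW/mm². Expect about half of wild-type worms to stop at 2–5 mW/mm² and nearly all at 11–16 mW/mm².
8. Fit a binomial logistic curve against log intensity for each strain, keeping the zero-light group as a separate baseline. Read off the intensities giving 50% paralysis, and report their ratio with a confidence interval from independent inductions.

The timing evidence is thin, and retinal depletion is inferred from behavior. Your mutant may also feed or express Arch at a different rate. Confirm that its response has leveled off by testing at both 18 and 24 hours before attributing any shift to synapses.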